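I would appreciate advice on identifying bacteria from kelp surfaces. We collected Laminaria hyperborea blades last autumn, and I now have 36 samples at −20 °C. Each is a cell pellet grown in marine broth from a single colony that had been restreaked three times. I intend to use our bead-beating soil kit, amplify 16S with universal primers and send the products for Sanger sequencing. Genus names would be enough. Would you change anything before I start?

Your plan is sound, and you can use the kit you have.

Extraction needs special care when the starting material is seaweed itself. Swabbing or grinding a blade releases chloroplast DNA that competes in 16S PCR, bead kits can worsen the carryover, and kelp alginate inhibits amplification. In that situation I would loosen the biofilm with detergents and enzymes, spin out debris slowly, and extract the bacterial pellet without beads. Your pellets, however, grew in broth after three rounds of restreaking. No kelp tissue remains, so those steps would have nothing to remove.

1. Thaw the pellets on ice and resuspend each in the kit's starting buffer. Stay within the recommended input, since cultures can overload a column.
2. Bead-beat and purify as the manufacturer directs. The beads are useful here because some isolates may have tough Gram-positive walls. Take one empty tube through as an extraction blank.
3. Measure the DNA and dilute it to provide about 1–10 ng per reaction.
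4. Amplify nearly the whole gene with 27F and 1492R. Include the blank, a no-template control and DNA from a known bacterium.
5. Check on a gel for a single band of about 1.5 kb and clean negative controls. Retry any failures with tenfold diluted template.
6. Clean the products and sequence them in both directions.
7. Trim poor ends, assemble each pair and inspect the traces. Persistent double peaks suggest a mixed culture or differing 16S copies within one genome, so restreak that isolate from its stock and repeat.
8. Compare each consensus with a curated database of type strains. Report the genus where the match is clear, and flag ambiguous cases.

These names will describe the bacteria you managed to culture. They will not tell you how abundant each was on the blade.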